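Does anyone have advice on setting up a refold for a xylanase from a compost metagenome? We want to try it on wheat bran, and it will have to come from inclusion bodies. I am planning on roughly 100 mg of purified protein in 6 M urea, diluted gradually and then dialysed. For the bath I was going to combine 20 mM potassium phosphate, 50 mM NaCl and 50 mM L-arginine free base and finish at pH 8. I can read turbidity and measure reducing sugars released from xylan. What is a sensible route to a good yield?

Before you commit the 100 mg, find out whether finishing at pH 8 helps or hurts. Phosphate at 20 mM cannot hold its pH against arginine free base, and the mixture climbs to around 10–10.5. Pulling it back down feels like good technique, but it can take away the protection against aggregation that you added the arginine for. That observation comes from bench work on a single enzyme, so check it on your xylanase as follows.

1. Make the phosphate and NaCl solution, set it to pH 8.0 and note the reading.
2. Stir in the free base at 8.71 g/L and note the new pH. Don't swap in the hydrochloride, which won't produce the increase.
3. Pour the buffer into two vessels. Add nothing to the first, and take the second back to pH 8 with HCl. Cool both.
4. Dilute a few milligrams of your protein as planned, using freshly made urea solutions, to about 0.2–0.5 mg/mL. Share it equally between two dialysis bags so that they start out identical.
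5. Dialyse one bag in each vessel overnight in the cold, keeping the bath volumes, stirring and any buffer changes alike.
6. Recover the contents, measure their volumes, mix gently and read the turbidity. Then spin out any precipitate.
7. Dilute each supernatant into the same assay buffer and confirm that the two reactions have the same pH. Xylanase activity depends on pH, so carried-over alkali could distort the comparison. Include enzyme-free blanks.
8. Calculate total activity as units per millilitre multiplied by millilitres recovered. Give this more weight than clarity, because soluble protein is not necessarily folded.

If both bags yield little active enzyme, repeat at a lower protein concentration or screen other additives. If the pH 8 bag does well and matches or beats the other, keep your original recipe. If the untitrated bag gives more total activity, make the big bath by setting the phosphate pH, adding the arginine and leaving it there.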